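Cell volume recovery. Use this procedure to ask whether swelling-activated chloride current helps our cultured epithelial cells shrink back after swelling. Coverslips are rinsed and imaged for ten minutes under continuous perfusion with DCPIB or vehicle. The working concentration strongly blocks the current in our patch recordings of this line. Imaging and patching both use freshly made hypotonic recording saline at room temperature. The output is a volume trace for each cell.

1. Use the established concentration. Blockers can weaken within minutes in culture medium, even without serum, so assays in medium require measuring block with drug incubated there. This assay uses the calibration saline, so no extra measurement is needed.
2. Alternate drug and vehicle coverslips, because cells can change during a session.
3. Calculate recovery as (peak volume − final volume) / (peak volume − starting volume), which accounts for unequal swelling.
4. Compare treatments as usual. Unchanged recovery, precisely measured, argues against a major role because strong block is already verified in this solution.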